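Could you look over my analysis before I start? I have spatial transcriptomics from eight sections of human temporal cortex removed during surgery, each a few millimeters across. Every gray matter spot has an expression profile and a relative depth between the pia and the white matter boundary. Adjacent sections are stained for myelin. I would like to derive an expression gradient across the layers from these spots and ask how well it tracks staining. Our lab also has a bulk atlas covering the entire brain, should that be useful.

Your data arise from cell populations stacked in layers, with each spot capturing the mixture at its depth. Expression changes from pia to white matter largely because that mixture changes.

Fitting on cortex alone can cost you when the aim is to explain maps across the cortical sheet. Those gradients may be pieces of axes running through the entire brain, which subcortex, brainstem and cerebellum help define. Your coordinate, however, is laminar depth. Your sections already span its full range, and a brainstem sample has no value on it. Leave the atlas aside and proceed as you intended.

1. Normalize the counts and correct section effects while preserving differences between layers.
2. Fit expression against relative depth, for example by partial least squares, choosing the component count by holding out whole patients.
3. Register the stained sections and regress myelin intensity on the expression scores.
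4. Compare held-out predictions with those from a smooth function of depth alone, since both measurements vary with depth. Treat patients as the replicates.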